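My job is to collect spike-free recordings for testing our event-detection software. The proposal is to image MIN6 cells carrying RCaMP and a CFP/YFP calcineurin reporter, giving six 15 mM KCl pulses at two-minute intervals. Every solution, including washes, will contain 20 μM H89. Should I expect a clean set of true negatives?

Losing the inhibitor during washes is the obvious fear, but it's in every solution.

What bothers me is that "nothing happened" would be certified by a single detector, after a treatment that may merely turn the signal down. Events too faint for a detector leave the same record as no events.

So I may well get flat red traces, and file spiking cells as true negatives. Under H89, KCl-pulsed MIN6 cells can keep spiking with no RCaMP response, probably because its roughly micromolar Kd is too high for the remaining rises.

I'll decide the labels with high-affinity YC-Nano50, co-expressed with RCaMP in sister dishes. These must lack the calcineurin reporter, which also occupies CFP and YFP. I'll run identical pulses with and without H89, checking that both indicators track every untreated pulse. A spike will be a reversible, pulse-locked rise in the normalised yellow/cyan ratio that exceeds buffer-only changes. I expect such rises under H89. If they appear, I'll label the set "RCaMP flat, spikes present in parallel cells".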